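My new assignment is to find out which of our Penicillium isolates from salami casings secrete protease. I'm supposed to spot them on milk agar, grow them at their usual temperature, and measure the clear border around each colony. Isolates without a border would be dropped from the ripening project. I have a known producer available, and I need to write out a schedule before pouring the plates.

A quick score could discard a producer whose colony covers its clearing. That happens with Aspergillus oryzae at 30 °C, so I should check for it here.

I'll borrow the workable oryzae schedule: nitrate-free skim milk agar, 3 days of growth (at our temperature), edges marked, then 7 days at 4 °C. It isn't established for Penicillium, or as the best timing, so I'll compare against readings on days 2 and 3.

If colonies keep spreading when refrigerated, or my control doesn't clear, I'll use supernatant assays throughout. Either way, I'll test an isolate's supernatant before dropping it.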